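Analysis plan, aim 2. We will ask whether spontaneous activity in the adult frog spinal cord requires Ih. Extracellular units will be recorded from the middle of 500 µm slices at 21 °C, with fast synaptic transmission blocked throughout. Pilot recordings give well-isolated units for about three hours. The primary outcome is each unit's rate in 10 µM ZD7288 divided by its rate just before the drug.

These units lie deep in thick, cool tissue, where ZD7288 can take 70–90 minutes to block Ih almost completely. A 15-minute endpoint could therefore score dependent neurons as resistant. We will apply the drug for 90 minutes and calculate the outcome from the last five.

Because this timing rests on little evidence and may differ in frogs, we will first voltage-clamp a few neurons at matching depth, temperature and flow. We will plot 1 − Ih(t)/Ih(baseline) and, if necessary, move the endpoint to where block levels off near completion.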